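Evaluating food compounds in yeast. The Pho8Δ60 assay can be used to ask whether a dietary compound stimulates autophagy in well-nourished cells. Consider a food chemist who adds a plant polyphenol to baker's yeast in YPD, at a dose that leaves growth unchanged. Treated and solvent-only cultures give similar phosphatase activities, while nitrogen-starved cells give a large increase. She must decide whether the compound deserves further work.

She should first retest with division arrested. Rapid growth dilutes activated reporter and can hide induction even between equally fast cultures, whereas starved controls escape dilution. She adds fresh hydroxyurea to 200 mM to both log-phase cultures and measures activity per unit protein at zero, four and eight hours. A rise confined to polyphenol-treated cells supports induction; a rise with solvent suggests hydroxyurea stress. TORC1 should remain active under hydroxyurea, which a phospho-Sch9 blot can confirm. Because support comes from one Atg13 mutant, she should verify positives by electron microscopy of unarrested pep4Δ cells.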